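A treatment aimed at a whole population often reaches only part of it, and the remainder blurs the result.

Cultured cells given several plasmids together illustrate this. Many express one without detectably expressing all, for reasons unknown. Counting every cell with one marker as fully equipped understates what a fully equipped cell produces.

Injured mouse hearts show a version that changes with time. A fluorescent reporter initially misses most activated fibroblasts, probably because it lags, so the "negative" sample contains many positives. Days later the reporter is reliable. The mechanisms need not be alike, but both errors come from assuming coverage.

**Apply it**

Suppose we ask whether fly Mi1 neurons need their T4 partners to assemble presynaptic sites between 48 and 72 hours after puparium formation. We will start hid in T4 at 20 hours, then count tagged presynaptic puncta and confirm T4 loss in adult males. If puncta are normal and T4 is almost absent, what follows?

The evidence of removal comes from after the event under study. Targets that persist through an event can still support it.

| Earlier cases | This experiment |
|---|---|
| One marker vouches for every plasmid | Adult loss vouches for every stage |
| Reporter catches up late | Removal finishes late |
| Activated cells among the negatives | T4 membrane in "ablated" pupae |

Mi1 may therefore have had partners throughout assembly, and a requirement could be wrongly excluded.

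**What to remember**

Hid-driven removal can take days. With this onset, roughly half of T4's membrane signal may remain at 72 hours, even with 95% gone in adults. Compare a driver starting near 0 hours, coexpressing membrane GFP in both. At 48, 60 and 72 hours, calculate R as GFP divided by neuropil counterstain, and loss as 1 − mean R(ablated)/mean R(stage-matched control). Select the driver with the greatest loss in that interval and preserved layers, then recount the puncta.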